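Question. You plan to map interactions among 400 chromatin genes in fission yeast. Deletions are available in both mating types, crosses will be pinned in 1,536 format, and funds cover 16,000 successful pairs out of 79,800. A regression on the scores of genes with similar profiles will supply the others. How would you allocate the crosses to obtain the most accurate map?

Model answer. The same incomplete data must both identify similar items and supply the values passed between them. Any such comparison rests on the tests that two items have both undergone. If each receives a random fraction f of N tests, they have only about Nf² in common.

With f at 0.2, two chromatin genes would be compared over just 16 partners. Unrelated genes would probably often look alike by accident, while subunits of one complex might be missed as neighbors, blurring the predicted map.

Concentrating the crosses on a random reference panel can improve imputation once half or more of the pairs go unmeasured. That approximate threshold is an observation from budding yeast and does not follow from the formula. Laboratories also differ in their findings, so in fission yeast the benefit is only a suspicion. I would test it by repeatedly masking the closest available dense fission yeast map to 20%, by scattering and by panel, and running our regression on each.

If the panel did better, I would draw 40 genes at random and cross each with all 399 others. This uses 15,180 distinct pairs and raises the overlap from 16 to 40. The last 820 would be random pairs outside the panel, excluded from similarities and features. I would report the correlation between prediction and measurement on those, since cross-validation within the panel may misrepresent the unmeasured block.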